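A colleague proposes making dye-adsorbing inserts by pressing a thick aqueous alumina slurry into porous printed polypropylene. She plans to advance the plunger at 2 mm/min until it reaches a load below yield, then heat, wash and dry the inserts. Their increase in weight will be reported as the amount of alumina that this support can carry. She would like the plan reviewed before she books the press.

This plan could understate what the support can carry. With calcium carbonate in polylactic acid, working experience is that 1–5 mm/min gives sparse coverage at full load, while uptake rises until roughly 100 mm/min. Her materials differ, so she should check for the same behaviour. She should take a few inserts straight to her chosen load at each of 5, 100 and 200 mm/min, then heat, wash, dry and weigh them alike. The main batch should be pressed at a speed where the weight gain flattens out.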